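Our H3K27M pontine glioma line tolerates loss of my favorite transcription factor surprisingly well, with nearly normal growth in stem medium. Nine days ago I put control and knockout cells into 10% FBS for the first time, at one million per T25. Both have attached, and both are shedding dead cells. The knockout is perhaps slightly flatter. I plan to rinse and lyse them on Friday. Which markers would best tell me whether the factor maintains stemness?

Cancel Friday's harvest and keep those flasks in serum until at least weeks four to five. Attachment and death are expected in both genotypes. After two to three weeks of dying back, controls may produce new floating spheres while knockouts produce few or none.

Until then, avoid passaging and take weekly pictures. Feeding is not optimized, but try exchanging half the medium twice a week, spinning down the floating cells and putting them back.

Your main result will be the sphere count at weeks four to five. Average ten random fields, multiply by 25 cm², and divide by the field area in cm². Do this in three independent experiments, with stem-medium flasks alongside.

Save the markers for week 10, and put spheres and attached cells into different tubes. Measure the factor's protein, OLIG1 and FN1 in each. Rinsing would leave you only attached controls, which can turn the factor off and pass for knockouts.

The evidence covers few lines, so watch your controls. If they remain sphereless for a few months, this readout cannot answer your question.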